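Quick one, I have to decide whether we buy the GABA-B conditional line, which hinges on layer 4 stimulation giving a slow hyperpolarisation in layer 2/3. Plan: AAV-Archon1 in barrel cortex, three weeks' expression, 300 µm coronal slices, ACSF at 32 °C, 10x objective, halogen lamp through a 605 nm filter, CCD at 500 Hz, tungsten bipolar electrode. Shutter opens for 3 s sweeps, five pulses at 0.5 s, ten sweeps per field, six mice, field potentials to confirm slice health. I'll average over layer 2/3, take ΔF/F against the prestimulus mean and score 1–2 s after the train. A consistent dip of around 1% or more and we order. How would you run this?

Picture us buying the line after a consistent 1% dip, then finding no slow inhibition. What else could have produced it? The sign is right, since Archon1 dims with hyperpolarisation. Three weeks is reasonable for expression, and field potentials should catch unhealthy slices, but neither tells us that the optical change is voltage.

Archon1 is very dim and is normally imaged with intense red laser light. With a filtered halogen lamp at 10x, much of what we collect could be autofluorescence or leaked excitation light. Bleaching of that background, or drift after the shutter opens, would make a late window fall below the prestimulus mean. Archon1 itself is fairly photostable, but that does not protect the background.

Sweeps without stimulation would reveal drift, yet miss a worse problem. Synaptic activity causes cell swelling and changes in light scattering that last seconds and can reach roughly the size we are scoring. These would be stimulus-locked, reproducible and strongest in healthy slices. Even sensitivity to a GABA-B blocker would be ambiguous, because changing network activity can change scattering too.

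Timing adds to the concern. A GABA-B potential typically peaks within roughly 100–300 ms and has largely faded by a second, although trains can prolong it. Scoring at 1–2 s could therefore miss real inhibition while favouring the artefact.

I am fairly confident that this dip alone would be an unsafe basis for ordering, so I would make two changes. First, we should base the decision on whole-cell current-clamp recordings from layer 2/3 pyramidal cells, using the same train and a potassium-based internal with GTP. We would hold near −60 mV and measure from the end of the train onwards. Second, we should apply the GABA-B antagonist CGP55845. If there is a slow hyperpolarisation and the antagonist removes it, we order the line.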